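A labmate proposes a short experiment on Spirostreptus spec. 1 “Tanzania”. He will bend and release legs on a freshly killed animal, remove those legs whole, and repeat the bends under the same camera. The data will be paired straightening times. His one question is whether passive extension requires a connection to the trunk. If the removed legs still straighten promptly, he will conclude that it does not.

The plan is sound. Recoil in a detached leg becomes misleading when someone takes it as proof of elastic joints. The leg may still contain hemolymph, and in this millipede whole legs spring straight although isolated joints do not. A claim about elasticity would therefore call for single joints with both ends open. He is asking only whether the trunk is needed, however, and detachment tests exactly that. Whatever straightens a leg lying by itself, the trunk is not supplying it.

He can proceed as follows.

1. Kill the animal with ethyl acetate and keep it in 1× PBS. Set up the camera beforehand so that the legs can be tested fresh.
2. Position an attached leg so that it bends in the plane of the image. Use a frame rate that resolves a movement lasting a fraction of a second.
3. Bend the leg to a chosen angle, release it cleanly, and film its return.
4. Detach that leg with its coxa intact. This matters because losing the coxa slows extension to several seconds.
5. Support the leg at its base without squeezing it, and film a bend of the same size straight away.
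6. Use only a few bends per leg, since repeated bending seems enough to slow these legs once detached. Take further measurements from fresh legs and other animals.
7. For each film, count the frames from release to a fixed end angle and divide by the frame rate. Tabulate the attached and detached times side by side for every leg.

He should expect the freshly detached legs to straighten in less than a second. Further dissection would address a question he has not asked, so he should run the experiment as planned and report that prompt recoil as showing that passive extension does not need the trunk.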